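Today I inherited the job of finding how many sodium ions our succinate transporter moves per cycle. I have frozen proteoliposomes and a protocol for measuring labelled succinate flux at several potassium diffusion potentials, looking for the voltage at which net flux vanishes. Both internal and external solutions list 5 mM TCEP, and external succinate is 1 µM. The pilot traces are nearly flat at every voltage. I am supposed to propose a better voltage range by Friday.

Zero flux only tells me about coupling if the transporter can turn over. Before changing voltages, I need to question the TCEP. I would instinctively dismiss it as too big, but it has three carboxylates on flexible arms, and there are 5,000 molecules of it per external succinate. At this concentration it could flatten every trace, and I might mistake inhibition for equilibrium.

I will make fresh vesicles without it, since the frozen ones also have it inside. Under a strong inward sodium gradient, I will compare initial uptake with no reductant, a TCEP series from 0.1 to 5 mM, and 5 mM β-mercaptoethanol. Each gets a protein-free blank. Final pH, sodium and potassium must match, particularly because neutralising TCEP could add the very ions that set my driving forces.

I expect 0.5 mM or less to be tolerable, but that expectation comes from a single transporter. I will keep only what leaves my own rate untouched. Once I see clear flux in both directions, I can locate the reversal voltage.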